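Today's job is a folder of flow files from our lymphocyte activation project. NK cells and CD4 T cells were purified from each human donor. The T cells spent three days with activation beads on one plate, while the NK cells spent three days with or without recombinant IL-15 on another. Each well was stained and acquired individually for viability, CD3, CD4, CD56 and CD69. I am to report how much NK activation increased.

I should use the ordinary gate of live, single, CD3-negative, CD56-positive cells and compare CD69 within each donor.

That gate becomes unreliable when NK cells share a well with activated T cells. They can then acquire CD3 through contact and appear CD4-dim, so excluding those markers throws away real NK cells, probably including many activated ones. For such a design, I would label the purified NK cells with a tracking dye before mixing and follow the label.

These NK cells stayed on their own plate and went through the cytometer separately. Their stimulus was a recombinant cytokine, and they had no contact with the bead-activated cells. Any few CD3-bright events are most likely T cells left over from purification, which I do want to exclude. Nothing here calls for repeating the culture with a dye.

I'll apply the same gates to treated and untreated wells, making sure the CD56 boundary covers both dim and bright cells. Then I'll subtract each donor's untreated CD69-positive percentage from the IL-15 value and report the paired differences.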